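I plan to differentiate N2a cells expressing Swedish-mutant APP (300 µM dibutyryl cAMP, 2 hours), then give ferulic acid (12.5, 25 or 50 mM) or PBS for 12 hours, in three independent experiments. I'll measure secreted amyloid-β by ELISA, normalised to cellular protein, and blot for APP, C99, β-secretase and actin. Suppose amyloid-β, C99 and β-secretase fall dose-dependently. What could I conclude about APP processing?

Dibutyryl cAMP can alter APP expression and release butyrate, but every group receives it, so it cannot alone create a dose response. The larger concern is what ferulic acid does to the medium.

At 12.5 to 50 mM, the doses are about 2.4 to 9.7 g/L, whereas the free acid dissolves in water at roughly 1 g/L or less. Dissolving it as ferulate releases acid in amounts comparable to the medium's bicarbonate. Neutralising it first adds up to roughly 100 mOsm, while a concentrated DMSO stock would add several percent solvent. PBS controls for none of this. These doses are also hundreds to thousands of times the low micromolar levels plausible in vivo, and substantial injury over 12 hours is likely.

Injured cells make and secrete less protein, so amyloid-β, C99 and β-secretase could all fall with dose. Normalisation would not rescue the result, because total protein and long-lived actin persist after synthesis and trafficking fail. Millimolar phenolic carried into the ELISA could also disturb detection, although that would not explain the blots.

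No specific effect on APP processing could be concluded, and toxicity is the likeliest reading. First check whether µM was intended. Otherwise, repeat at roughly 1 to 50 µM with matched vehicle, confirmed pH, ATP and LDH measurements, and an ELISA spike-recovery check. Lower C99, sAPPβ and amyloid-β in healthy cells with unchanged full-length APP would then support reduced β-cleavage.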